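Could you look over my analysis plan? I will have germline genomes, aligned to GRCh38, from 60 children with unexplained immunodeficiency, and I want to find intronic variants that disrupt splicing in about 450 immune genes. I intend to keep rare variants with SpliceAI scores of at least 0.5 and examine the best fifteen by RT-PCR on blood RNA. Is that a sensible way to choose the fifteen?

Missplicing arises when a variant alters the signals that guide intron removal. One is the branchpoint, a little upstream of the acceptor, where U2 snRNA pairs with the surrounding sequence. SpliceAI scores human germline substitutions and small deletions there low, so your cutoff discards about nine in ten known pathogenic branchpoint variants. CADD 20 also discards most. Even a variant with a SpliceAI score of zero can severely disrupt splicing.

Keep your filter for other variant classes, and add a second shortlist.

1. Run BPHunter on the quality-checked GRCh38 VCF before any SpliceAI filtering. This matters most, because overlap with mapped branchpoints recovers over four in five pathogenic variants attributed to them.
2. In your immune genes, retain substitutions and deletions hitting positions −2 to 0 of branchpoints 3–100 nucleotides upstream of acceptors. Position 0 is the branchpoint itself.
3. Keep BPHunter scores of at least 3 out of 10, putting whole-motif deletions and changes at 0 or −2 first.
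4. Favor an intron's sole branchpoint, or the first or second of at most three. Look for a consensus match, multiple supporting sources and little population variation. Prefer conserved sites without requiring conservation.
5. Assay exon skipping and intron retention against control blood, since limited RNA-seq evidence suggests that many shortlisted candidates splice normally. Nonsense-mediated decay can hide abnormal transcripts, so use exon trapping when blood RNA is inconclusive.

The known variants that overlap misses create an AG between an intact branchpoint and the natural acceptor. Screening for these is untested, so count them in your data and then try flagging them.

For these 60 children, draw your fifteen candidates from both lists, and give the strongest branchpoint hits a place whatever their SpliceAI scores.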